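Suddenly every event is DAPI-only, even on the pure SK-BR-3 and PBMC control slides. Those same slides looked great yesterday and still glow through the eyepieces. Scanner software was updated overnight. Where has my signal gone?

The update has most likely reset or remapped your acquisition or analysis settings. Since the slides still glow, the staining is fine, so don't restain. Pause patient scans and back up yesterday's files and profiles first.

The quickest test is to open today's raw tumor marker and CD45 images in Fiji and compare pixel values with yesterday's. Visible cells at similar intensities point to analysis, while blank or dim images point to acquisition. Reanalyzing a copy of yesterday's scan in the new software is a useful cross-check, because if that also turns DAPI-only, the analysis is at fault.

I would then work through these in order:

1. The channel assignments changed. If the raw images look good, the classifier may be reading a renamed, reordered or empty channel. Reassign each marker, using SK-BR-3 to confirm the tumor channel and PBMCs to confirm CD45.
2. The acquisition profile reverted to defaults. If images are missing or dim, check that each channel is enabled, then restore exposure, gain, illumination and focus offsets from yesterday's metadata.
3. Thresholds or intensity scaling changed. If cells are bright and correctly mapped but still called negative, compare cutoffs, bit depth and background subtraction. A 16-bit threshold applied to 12-bit data can reject everything. Check that the measurement mask still extends beyond the nucleus.
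4. The software is no longer switching filters or light sources correctly. Suspect this if every channel shows nuclei, or stays black at long exposures. Power cycle the scanner and controllers, watch whether the hardware switches in live view, and reload its configuration.

If none of these fixes it, ask the vendor to roll back, and send the logs with one scan from each day. Keep waiting slides cold and dark meanwhile.

Before resuming, rescan both controls and confirm that intensities and positive fractions match earlier runs. Anything processed since the update needs reanalysis, or rescanning if acquisition was affected.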